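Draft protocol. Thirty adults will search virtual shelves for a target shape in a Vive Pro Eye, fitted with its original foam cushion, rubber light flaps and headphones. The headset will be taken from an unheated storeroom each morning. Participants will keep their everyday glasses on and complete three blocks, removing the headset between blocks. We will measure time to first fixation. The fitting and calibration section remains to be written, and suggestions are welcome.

Comments. Three times per visit, this plan slides a pliable edge past a hard object close to a sensor. Such an edge can catch and cover part of the optics, and because the sensor and the user have different lines of sight, the user may have nothing to report.

Here glasses tend to press the bottom flaps against the headset lenses and over the infrared illuminators, even when the display looks clear. That probably causes avoidable calibration failures, as can fog on a cold headset. Blaming prescriptions would cost you usable participants. The fixes rest on informal experience, but glasses wearers generally calibrate with them, so I suggest the following.

1. Warm the headset until its lenses and the glasses stay clear when worn. No set time is established.
2. Fold the flaps down, away from the lenses, while easing it over the frames. Confirm that they stay down, and repeat after each break.
3. Calibrate with glasses on, then validate each eye on head-fixed targets spanning the shelves. Expect lower accuracy and precision with glasses, and space the shapes accordingly.
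4. If calibration fails, remove the headset, check flaps and fog, refit and retry. Only then try the participant's own contact lenses.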